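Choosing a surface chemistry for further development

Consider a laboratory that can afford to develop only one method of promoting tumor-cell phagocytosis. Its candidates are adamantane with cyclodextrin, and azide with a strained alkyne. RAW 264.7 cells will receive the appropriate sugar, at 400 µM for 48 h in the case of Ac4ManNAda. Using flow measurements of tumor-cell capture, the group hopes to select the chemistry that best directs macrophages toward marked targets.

Ranking the candidates by improvement over unlabeled macrophages can select the wrong one. Adamantane labeling under these conditions is itself a stimulus, elevating CD86, F-actin and migration to around the levels produced by LPS. Its score may therefore include capture unrelated to the target's marking.

First measure CD11b and CD86 with each labeling sugar, solvent, 400 µM amantadine and 2 mM ManNAc after 48 h. The last two distinguish tag from sugar effects. Next, incubate each labeled population 1:1 for 4 h with unmodified, tagged and pre-blocked tagged targets. Block cyclodextrin with excess amantadine and the alkyne with a small organic azide. For each chemistry, subtract the higher of the two control values from capture of tagged targets.

Is this certain to identify the better chemistry? No. It does isolate host-guest recognition, but incomplete blocking understates that contribution, and the macrophages remain activated. Double-positive events also include cells that merely adhere. Treat a narrow difference as unresolved, and advance the candidate with clearly greater blockable capture once imaging confirms engulfment.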